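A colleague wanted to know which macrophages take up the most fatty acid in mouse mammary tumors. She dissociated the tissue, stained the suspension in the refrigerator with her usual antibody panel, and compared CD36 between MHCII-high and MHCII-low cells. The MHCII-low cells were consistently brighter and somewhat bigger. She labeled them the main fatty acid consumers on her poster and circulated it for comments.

That ranking could be backwards. In naive peritoneum, MHCII+CD206+ macrophages take up more fatty acid than the larger, CD36-brighter residents, and MHCII-high cells gain surface CD36 within 20 minutes of warming. CPT1A, mitochondrial potential and Cd36/Pparg transcripts are better guides there. Tumors may behave differently, so test yours with 5 µM BODIPY C16 for 20 minutes at 37 °C, pairing subsets within mice. Also compare background-subtracted CD36 on warmed and cold aliquots for each subset. Let measured uptake decide the poster's label.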